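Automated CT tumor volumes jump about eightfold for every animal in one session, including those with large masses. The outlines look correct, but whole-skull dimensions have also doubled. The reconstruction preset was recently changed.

This is almost certainly a voxel size error from the new preset. Doubling all three dimensions gives exactly eight times the volume, and skulls don't grow like that. The outlines still look right because only the scale is wrong.

1. Compare voxel spacing, matrix size and field of view with a good session. Most likely, the preset changed the binning and halved the true voxel size, while the header or pipeline kept the old value.
2. If the header is wrong, reconstruct from the raw projections with the old preset, or correct the spacing in a copy of the files.
3. If the header is right, look for hard-coded spacing in your script or metadata lost during conversion. Measuring a skull in both the scanner's viewer and your analysis software quickly shows where the error enters.
4. Rerun the segmentation, then confirm that skull dimensions match each animal's earlier scans, or check a phantom of known size.

If you can't reprocess, dividing by eight is reasonable once you've confirmed a factor of exactly two on all three axes. Document the correction, and check any other scans made since the preset changed. Hold any size-based euthanasia or enrollment decisions until the volumes are corrected, while continuing to act on clinical signs.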